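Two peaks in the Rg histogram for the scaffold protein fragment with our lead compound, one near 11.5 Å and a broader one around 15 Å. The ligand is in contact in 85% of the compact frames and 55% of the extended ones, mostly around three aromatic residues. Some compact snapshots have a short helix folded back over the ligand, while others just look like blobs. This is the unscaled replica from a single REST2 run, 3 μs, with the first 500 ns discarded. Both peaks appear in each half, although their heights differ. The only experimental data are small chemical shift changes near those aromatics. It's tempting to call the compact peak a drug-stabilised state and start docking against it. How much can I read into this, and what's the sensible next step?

You can say that ligand contact is associated with compact conformations in this simulation, and that the chemical shifts support an interaction near the aromatics. You can't yet say that the drug stabilises a state, and I wouldn't dock against it. The fragment may have the same compact peak on its own, and a collapsed chain that brings three aromatics together may simply catch the ligand more often.

The next step is a ligand-free REST2 run with the same box, ladder and length, followed by an independent repeat of both systems from different conformations. Compare the compact fraction with block-averaged errors. Stabilisation means an increase with ligand that clearly exceeds the variation between repeats. Don't use your unbound frames as that control, because they can be more extended than the fragment alone and suggest compaction where there is none.

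While those run, demultiplex the replicas and count transitions between the peaks. Seeing both in each half is encouraging, but exchanges can produce that from replicas that each stay trapped in one form. If only one or two supply the folded helix, its population is unreliable and you need more sampling.

Then cluster the compact frames by contact maps and secondary structure, because your helices and blobs already suggest that this peak contains several states. Also plot free energy against Rg and Sα, a smooth count of helical six-residue windows, for the bound and ligand-free ensembles. Compare the compact helical population, varying both thresholds that define it, since it can grow even if mean Rg stays the same. Docking becomes reasonable if the helical arrangement forms independently in several replicas, recurs in the repeat and holds the ligand in a consistent pocket. Even then, use several representative structures and check that your lead ranks above inactive analogues. If the contacts stay diffuse, comparing analogues by simulated contact probabilities will be more useful.

Experimentally, I'd do an NMR titration with matched DMSO and pH, since either can cause small shifts, and look at Cα shifts for increased helicity. Mutating the aromatics would test the site, while SAXS or diffusion NMR could test compaction if you can reach high occupancy.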